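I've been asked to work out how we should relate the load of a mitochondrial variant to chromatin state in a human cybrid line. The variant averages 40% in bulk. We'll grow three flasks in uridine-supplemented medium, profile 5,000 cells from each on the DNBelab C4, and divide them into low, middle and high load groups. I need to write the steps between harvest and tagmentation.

People will ask whether the variant could be sequencing error, but at 40% it is far above that floor.

Isolating nuclei would throw away most of the mtDNA, so I have to fix whole cells. That means choosing the state in which the template reaches the polymerase. DNA with protein fastened to it can be a poor template, and success in somebody else's reaction doesn't tell me how ours will manage.

My reflex would be the formaldehyde step used on 10x. But on C4 it gives a mitochondrial share of only around 15%. Crosslinks getting in the way after encapsulation is the suggested reason, though nobody has proved it. With few molecules covering my site, each cell's load would be noisy, cells would land in the wrong groups, and a real chromatin difference would be blurred.

So I'll use cold methanol, which doesn't crosslink. On this platform it should lift the share to 60% or so and sharpen enrichment at transcription start sites. Washed cells go into 1 mL of precooled absolute methanol for 10 minutes on ice. I'll spin at 300 × g for 5 minutes at 4°C, wash in cold PBS, permeabilize with 0.1% NP-40 as the only detergent for 10 minutes on ice, and wash three times. Since yield varies by cell type, I'll try one flask first and check depth at the variant site.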